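Dear student,

Anyone enriching the sequences that distinguish two DNA samples would assume that longer annealing is better. In subtractive hybridization, a long first round does sharpen selection, but it uses up the single strands needed for the second. Unless a crowding polymer restarts their pairing, there may be no library.

People isolating nuclei from frozen shrimp digestive gland can overdo things too. Thawing in buffer already frees the nuclei, so the customary detergent probably attacks them directly, and few usable ones remain. In each case, extra thoroughness spoils the product.

Now to your proposal.

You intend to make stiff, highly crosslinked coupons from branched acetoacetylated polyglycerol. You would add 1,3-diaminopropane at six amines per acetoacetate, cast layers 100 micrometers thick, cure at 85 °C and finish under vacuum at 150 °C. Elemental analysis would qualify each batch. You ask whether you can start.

What stops me is forcing a step to completion without trying a milder version. Beyond some point, added force can consume what you need. Your diamine is the long annealing or the detergent, and your crosslinks are at risk. Expect a lower glass transition than this resin can give. Unlike the DNA workers, you have no established rescue.

With long diamines, stripping lets dangling ends become crosslinks. Yours probably curls back onto its own enamine, making a six-membered aminal that stays put and joins no chains, even in thin layers. Nitrogen can still look stoichiometric, so your batches could pass. Please drop to 1.0–1.2 amines per acetoacetate, sample up to 2.5 to locate the maximum, and qualify the coupons by swelling or rubbery modulus.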